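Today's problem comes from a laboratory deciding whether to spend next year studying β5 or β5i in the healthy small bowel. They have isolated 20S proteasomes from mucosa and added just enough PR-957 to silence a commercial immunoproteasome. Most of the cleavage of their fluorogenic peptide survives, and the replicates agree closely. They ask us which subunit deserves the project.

Before you vote for β5, ask what else could survive that dose. Bowel contains intermediate proteasomes, and the one built from β1, β2 and β5i needs more PR-957 than the other β5i carriers. Suppose it supplies two fifths of the activity and you inhibit half of it. You have just credited twenty percentage points to the wrong subunit, enough to reverse the decision. Every replicate repeats that mistake.

So calibrate on the hardest subtype to inhibit. Titrate purified β1–β2–β5i alongside standard proteasome, immunoproteasome, the β1i–β2–β5i form and your sample, from 10 nM to 10 µM under matched conditions. Pick the dose that shuts down β1–β2–β5i and leaves standard proteasome working. The fraction of sample activity lost there estimates the β5i share. Don't simply pour in more, because eventually you inhibit β5 too.

The evidence comes from engineered cells and hasn't been validated in tissue, so immunodeplete β5i and see whether the resistant activity drops. If you cannot get that reference, use the highest β5-sparing dose and call your answer a lower bound.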